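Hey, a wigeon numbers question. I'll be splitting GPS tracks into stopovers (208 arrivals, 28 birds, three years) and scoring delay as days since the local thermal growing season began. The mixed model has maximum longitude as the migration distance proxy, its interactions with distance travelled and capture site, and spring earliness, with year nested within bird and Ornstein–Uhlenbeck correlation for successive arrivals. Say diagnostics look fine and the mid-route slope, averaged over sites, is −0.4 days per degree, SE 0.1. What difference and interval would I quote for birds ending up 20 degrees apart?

I'll follow the number from the tracks onward. GPS fixes become stopovers, and each stopover yields an arrival date. Brief halts may get left out, but that mainly changes which sites are represented. Subtracting the local growing season onset turns each date into a delay, so the result describes timing relative to spring. Any constant error in that onset cancels when I compare birds.

Each track also yields a maximum longitude. If a tag stopped early, the last part of the journey would be missing and that bird would look like a shorter-distance migrant. It would take several substantially truncated tracks to shift the slope much, and nothing here suggests that, so I'd simply confirm that the endpoints represent completed migrations.

Next, the 208 arrivals enter the model, where I could be counting the same information repeatedly, since a bird that is late at one stop tends to be late at the next. That would chiefly shrink the standard error. But the bird and year-within-bird effects account for shared timing, the Ornstein–Uhlenbeck term handles correlation between unevenly spaced arrivals, and the diagnostics look fine. The true standard error would need to be about double the reported one for the interval to reach zero, and I see no reason to expect that.

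Finally, the interactions make the slope depend on route position and capture site. Your slope is already evaluated mid-route and averaged over sites, so I can scale it directly. Twenty times −0.4 is −8 days, and twenty times 0.1 gives a standard error of 2 days. With 28 birds, a multiplier of about two is appropriate.

I'd quote a mid-route delay about 8 days shorter for birds ending 20 degrees farther east, with an approximate 95% confidence interval of 4 to 12 days shorter, averaged over capture sites and relative to local spring onset.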